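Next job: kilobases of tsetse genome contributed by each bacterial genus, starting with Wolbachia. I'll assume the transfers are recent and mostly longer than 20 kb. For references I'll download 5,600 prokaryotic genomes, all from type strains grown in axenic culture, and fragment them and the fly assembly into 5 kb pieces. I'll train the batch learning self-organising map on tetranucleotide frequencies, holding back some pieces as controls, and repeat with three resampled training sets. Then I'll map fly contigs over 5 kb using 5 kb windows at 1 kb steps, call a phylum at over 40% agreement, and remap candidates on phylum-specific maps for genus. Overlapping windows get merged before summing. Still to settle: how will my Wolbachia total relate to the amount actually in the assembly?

Let's follow a 20 kb Wolbachia insertion through. It passes the contig filter and yields about sixteen fully internal windows. Could its composition have drifted towards the fly's? If the transfer is recent, hardly at all, so we mainly lose a little at the mixed boundaries.

Next, those windows land on the map and take their labels from the references. Ours are all type strains grown axenically, but Wolbachia is an obligate intracellular bacterium with no such strain. No node can carry its name.

Where does our insertion go? It may reach the correct phylum through other proteobacteria, land among unrelated AT-rich bacteria, or remain unassigned. Whatever reaches the genus map is then credited to another genus or dropped. Even its close relatives Anaplasma and Ehrlichia fail the axenic criterion. Our held-back pieces and three resamplings can all look excellent, because they come from the same incomplete collection.

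So our Wolbachia total will be zero, however much the assembly contains, and other genera will probably be inflated. We should add Wolbachia genomes, including the tsetse strain wGmm, and other host-dependent symbionts such as Wigglesworth's tsetse endosymbiont, Wigglesworthia, before retraining. Then we can confirm candidates by alignment and use reads spanning fly junctions to separate insertions from resident bacteria.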